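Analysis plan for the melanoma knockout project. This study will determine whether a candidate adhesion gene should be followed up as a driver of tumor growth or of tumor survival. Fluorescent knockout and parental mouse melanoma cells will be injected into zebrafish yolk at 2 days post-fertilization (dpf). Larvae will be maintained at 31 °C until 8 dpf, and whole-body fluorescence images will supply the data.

Gene function will be interpreted only after the parental time course is known. Yolk can yield growth, stasis, or decline in otherwise vigorous cells, and laboratories report conflicting outcomes. A pilot will therefore compare yolk and perivitelline grafts at one temperature, with daily imaging there and in the main study.

An endpoint alone could confuse poor growth with faster clearance. In the B16 model at 31 °C, burden typically grows to somewhat under double by day 3, or well over double for tumor-repopulating cells, and falls steeply at 5 to 6 dpf. Prevention by dexamethasone implicates host immunity, although the mechanism is uncertain.

Burden B will equal area × mean intensity summed across lesions, validated against known cell numbers. Any pilot peak will set the analysis day for both genotypes. A reduced B(peak)/B(0) will direct follow-up toward growth, and a reduced B(final)/B(peak) toward persistence. Absent a peak, we will report B(final)/B(0) without assigning either role. Any decline will prompt a comparison of vehicle with dexamethasone at a tolerated dose.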